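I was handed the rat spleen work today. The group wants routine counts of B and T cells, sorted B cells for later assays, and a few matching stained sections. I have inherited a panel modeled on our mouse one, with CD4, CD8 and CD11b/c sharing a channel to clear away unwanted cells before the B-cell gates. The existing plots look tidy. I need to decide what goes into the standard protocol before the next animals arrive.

CD4 is sitting in the dump channel, and these animals are rats. That arrangement works in mice, but most rat marginal zone (MZ) B cells are CD4-positive, with nearly half about as bright as CD4 T cells. I could be throwing away half or more of them and keeping mostly the dim ones. Follicular cells would be unaffected, so tidy plots tell me little.

My first job is therefore to give CD4 its own channel and keep it out of every depletion cocktail. I will exclude T cells with TCRαβ and myeloid cells with CD11b/c, then sort positively on CD45RA to shed whatever else remains.

Next I need a dependable MZ gate. I will take HIS57-bright cells within CD45RA, with IgM-high, IgD-low as my alternative. CD1d alone would let in equally bright macrophages and dendritic cells.

Could another exclusion antibody cause similar trouble? I will put each on unseparated cells, view MZ and follicular populations separately, and abandon any that stains either. Before calling CD4 on B cells background, I will repeat with another clone and both MZ gates, leaving out CD11b/c-positive and OX-62-positive events.

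The T-cell counts need fixing too. I will require TCRαβ alongside CD4, or B cells will inflate them. If anyone later injects anti-CD4, we must count MZ cells before crediting effects to T cells.

On slides, I will pair CD4 with IgM. I expect mostly T cells in the periarteriolar sheath, stained B cells in the marginal zone, macrophages and monocytes in red pulp, and nearly unstained follicles.

Finally, I will divide absolute cells recovered by cells loaded for each B subset. MZ recovery far below follicular recovery will fail the protocol, whatever the purity. The expected loss rests on staining in young adults of limited strains, so I want those numbers from our own animals.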